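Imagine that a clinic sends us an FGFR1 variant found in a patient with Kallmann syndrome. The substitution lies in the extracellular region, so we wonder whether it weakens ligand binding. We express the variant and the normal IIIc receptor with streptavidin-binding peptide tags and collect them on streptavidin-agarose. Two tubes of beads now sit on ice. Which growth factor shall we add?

Many of you will say FGF1, since it binds all the isoforms and, being less basic, sounds less sticky. Yet FGF1 can bind strongly to these very beads. Reach for FGF2 first.

Think through the arithmetic. Suppose the normal receptor holds one unit of ligand, the variant holds none, and the resin holds one in each tube. Boil them, and you see two against one. You have just credited an inactive receptor with half its function.

So prepare a third tube containing the same volume of beads alone. Give all three 5 µg of FGF2 for an hour at four degrees. Wash with lysis buffer containing 0.3% Nonidet P-40, then with PBS, and elute and blot for both proteins. Take away the beads-alone signal, and divide what remains by the receptor you captured.

Trust that number only if the third lane is far fainter than the normal receptor's lane. The evidence on FGF1 sticking is slim and its cause is unknown, so if you ever need FGF1, first try it alone on different supports, with and without blocking.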